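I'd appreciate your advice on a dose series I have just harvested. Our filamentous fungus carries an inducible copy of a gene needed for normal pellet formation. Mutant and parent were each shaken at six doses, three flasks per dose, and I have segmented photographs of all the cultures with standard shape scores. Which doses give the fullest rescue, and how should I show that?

Show the measurements individually. The customary score, morphology number, behaves like (solidity/aspect ratio)^1.5 and is blind to size. Patchy regrowth of normal hyphae can roughen a pellet while it becomes rounder, leaving that score unchanged despite real rescue.

Start with dose curves for diameter, area, aspect ratio, solidity and morphology number in both strains. Add the pelleted share, 100 × pellet area / total fungal area, after checking size cutoffs on the outlines and removing mats. Estimate mutant-to-parent gaps at each dose, and changes between successive doses, with intervals based on flasks.

Next, take any disagreement to the microscope. Solidity drifting away from the parent might mean healthy outgrowth, injury or poor segmentation. The outgrowth account has only limited visual support, so confirm it in your fungus.

Base the ranking on the diameter, aspect ratio and pelleted share gaps. Keep solidity out, including from any combined distance, unless the edges show that it follows recovery. State ties, conflicts and whatever remains abnormal. Finally, see whether young hyphae on agar give the same order for length and length per branch.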